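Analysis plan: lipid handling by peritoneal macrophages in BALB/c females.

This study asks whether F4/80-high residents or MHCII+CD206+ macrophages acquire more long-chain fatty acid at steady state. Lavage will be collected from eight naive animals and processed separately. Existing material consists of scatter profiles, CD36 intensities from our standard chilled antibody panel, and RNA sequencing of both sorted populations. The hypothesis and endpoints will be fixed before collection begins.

We hypothesize greater uptake in MHCII+CD206+ cells. Neither scatter nor chilled CD36 intensity will serve as a proxy, because both favor residents, which take up less. MHCII-high cells also display additional CD36 after just 20 minutes at assay temperature.

The primary endpoint will be BODIPY C16 fluorescence after 20 minutes at 37 °C, using 5 µM probe in RPMI with 0.5 mM BSA. The effect size will be estimated from within-mouse differences between subsets.

Supporting evidence will comprise intracellular CPT1A and SDHA compared with ACC1 and G6PD, Cd36 and Pparg expression, and TMRM read alongside MitoTracker Deep Red. We expect the high-uptake subset to have more catabolic enzymes, more of both transcripts, and greater potential at similar mitochondrial mass. Concordant enzymes and transcripts will outweigh surface staining as predictors.

For each subset, we will calculate (warmed CD36 − background) / (chilled CD36 − background), matching warming time to the assay. Values exceeding one will suggest underestimation in the cold. These analyses will not establish internalization, CD36 dependence or oxidation.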